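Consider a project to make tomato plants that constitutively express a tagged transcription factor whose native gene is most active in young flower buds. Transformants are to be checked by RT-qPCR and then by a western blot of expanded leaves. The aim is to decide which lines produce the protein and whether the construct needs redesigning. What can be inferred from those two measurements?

Start with what produces a band. If cells synthesize a protein at rate s and lose it with first-order rate constant k, its steady level is P = s/k. A band appears only when P exceeds the detection limit. Transcript abundance fixes neither s nor k, so a blank lane cannot establish that s is zero.

Nor must P be equal across organs. Wheat constitutively expressing HA-tagged PLATZ1 has transcript-rich expanded seedling leaves that blot blank, while its young stems and its apices with nodes give bands. Whether this tomato factor follows suit has to be checked, and the equation offers two ways.

First, sample where P could be higher. Using one transcript-positive line, load equal total protein from buds and leaves, with nontransgenic counterparts and a positive control.

Second, if leaves are blank, try lowering k. Give that line's leaf protoplasts 50 µM MG132, a proteasome inhibitor, or DMSO alone, and blot at zero, two and four hours. A band that builds up demonstrates synthesis.

Postpone any redesign until both tests are done, and screen stage-matched plants in whichever tissue gives a specific band.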